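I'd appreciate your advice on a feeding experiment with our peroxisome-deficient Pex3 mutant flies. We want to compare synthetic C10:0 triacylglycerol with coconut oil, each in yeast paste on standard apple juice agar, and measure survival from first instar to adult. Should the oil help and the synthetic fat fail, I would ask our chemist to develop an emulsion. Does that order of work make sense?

Test the medium before commissioning an emulsion. Standard plates contain nipagin, which makes synthetic C12:0 and C14:0 fats appear inactive in Pex19 nulls even as coconut oil rescues them. You have another mutant and another fat, so the same masking is a possibility to check.

Make nipagin-free agar your default, with 2% agar, 2.5% sucrose and 25% apple juice, and pour a parallel set containing your usual nipagin. On both, offer plain paste, 5% coconut oil paste and synthetic fat paste, also starting at 5%. Run everything together on fresh plates, allowing five replicate plates of 25 first instars per condition. Include a healthy line on each diet to reveal harm, and keep a record of microbial growth.

If the fat beats plain paste only where nipagin is absent, the preservative is masking it, and you can continue on that agar and report it. Go to your chemist about purity, dose and uptake only if the fat fails on both media or omission lifts all groups equally.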